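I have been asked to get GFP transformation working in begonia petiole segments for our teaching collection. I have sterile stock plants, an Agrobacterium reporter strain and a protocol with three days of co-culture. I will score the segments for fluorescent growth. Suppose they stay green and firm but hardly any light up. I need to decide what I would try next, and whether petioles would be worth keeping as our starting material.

Ordinarily I would abandon the petioles, but that treats three days as a sufficient test. Impatiens walleriana bud clusters express no GFP after one or two days of co-culture, yet roughly 30% do after six or seven. That benefit isn't established for begonia, so I need a check.

If my segments stay healthy but transform poorly, I'll split one small inoculated batch between three and six days on identical damp filter paper. Four weeks after inoculation, I'll compare the fractions of starting segments with living fluorescent growth, counting overgrown or dried ones as failures. That comparison will set my schedule.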